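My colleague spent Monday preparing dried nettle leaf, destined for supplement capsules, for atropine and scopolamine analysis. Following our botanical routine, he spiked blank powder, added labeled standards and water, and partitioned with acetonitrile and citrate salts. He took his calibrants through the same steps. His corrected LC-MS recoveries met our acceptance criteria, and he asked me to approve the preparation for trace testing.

Routine hydration may be sacrificing sensitivity, and his recoveries cannot reveal it, because the standards and calibrants suffer the same loss. These alkaloids carry a charge in citrate buffer and probably favor the water he discards. The resulting drop in signal is marked in spiked tea, although it remains unconfirmed for nettle.

Before approval, he should extract unwetted powder in acetonitrile alone, shaking for about 30 minutes. He should then compare raw spike areas with those from hydrated portions at equal acetonitrile volume, and retain water only if that comparison backs it.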